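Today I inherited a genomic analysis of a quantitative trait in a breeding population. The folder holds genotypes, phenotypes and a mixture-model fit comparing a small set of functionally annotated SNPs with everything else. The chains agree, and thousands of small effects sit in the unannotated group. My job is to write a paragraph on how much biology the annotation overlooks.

I cannot write that paragraph from these counts. Even when an annotation contains every causal variant, BayesRC can hand weak effects to correlated SNPs outside it, sometimes hundreds and sometimes thousands. Every chain could be doing the same thing.

I need simulated traits on these genotypes, with matching heritability, sample size and annotation. I'll start with all causes annotated, shift growing shares outside, and refit replicates. Then I'll report each scenario matching our counts by class and component. If the fully annotated one matches, the counts cannot show that anything was overlooked, though something may have been.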